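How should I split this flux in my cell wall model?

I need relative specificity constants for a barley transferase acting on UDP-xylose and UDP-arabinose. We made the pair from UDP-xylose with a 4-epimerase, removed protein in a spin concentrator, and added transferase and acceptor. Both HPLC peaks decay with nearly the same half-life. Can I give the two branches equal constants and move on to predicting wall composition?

Best answer: One of those branches may not exist. If epimerase slipped through your concentrator, a transferase using only one donor would empty both pools together, which would also explain the similar half-lives. Add fresh UDP-xylose to the filtrate, omit the transferase, and watch for epimerisation over your whole assay time. If it occurs, clean up by another method and retest. Then identify which sugars actually reach the acceptor, including a reaction with UDP-xylose alone. Until then, you only know that at least one donor works, so keep those decay constants out of the model.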